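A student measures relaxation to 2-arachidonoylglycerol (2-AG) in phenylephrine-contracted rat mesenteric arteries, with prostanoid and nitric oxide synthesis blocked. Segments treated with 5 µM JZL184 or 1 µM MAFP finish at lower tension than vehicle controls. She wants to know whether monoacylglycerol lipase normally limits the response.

Both inhibitors are at concentrations suited to homogenates, well above the working range for these vessels.

**Why can she not yet credit the enzyme?**

Either compound may relax the artery without any 2-AG. Lower final tension could therefore appear even if breakdown were unimportant. Restoring contraction with extra phenylephrine would not remove that second action.

**How should she repeat the experiment?**

She should pretreat for 40 minutes with 300 nM JZL184 or 30 nM MAFP, relying on covalent inhibition to accumulate. The precise onset of direct relaxation is poorly known, so she must first compare inhibitor-only and vehicle segments over an entire run, decreasing any concentration that weakens contraction. She can then apply 1 nM to 10 µM 2-AG and compare areas under the relaxation curves, or pEC50 values if plateaus are reached.

**What would make the result convincing?**

Tone should hold with each inhibitor alone, both should enhance 2-AG, and neither should enhance anandamide. Pretreatment with 10 µM capsaicin for 30 minutes, followed by washout, should almost abolish the response, whereas direct inhibitor relaxation would persist.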